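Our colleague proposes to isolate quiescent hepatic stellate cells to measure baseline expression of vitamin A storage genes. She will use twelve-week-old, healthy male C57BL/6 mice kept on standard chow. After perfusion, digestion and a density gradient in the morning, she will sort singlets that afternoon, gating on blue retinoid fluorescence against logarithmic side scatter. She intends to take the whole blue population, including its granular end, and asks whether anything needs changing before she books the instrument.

The plan is sound. The granular end of a stellate cell gate deserves suspicion when hypertrophied cells are sorted by green autofluorescence from mice on a choline-deficient, amino acid-defined, high-fat diet. In those preparations, the highest side-scatter events mostly yield opaque cells without discrete droplets. They may well be dead or damaged, and they are bright green just as the intact cells are. Collecting only the medium band is then a way to enrich for intact cells.

Her mice, though, are healthy and eat standard chow, and she is collecting quiescent cells by their blue fluorescence. For that material, the conventional gate with logarithmic side scatter gives pure preparations. High granularity is an expected property of cells that store vitamin A in droplets, and trimming the top of her population would cost her cells with no reason to expect a benefit.

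Her timetable is also sensible, since it avoids holding the cells overnight. She should book the sorter and collect the whole blue population as proposed.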